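Single-molecule imaging is used to time how long a protein stays on RNA. PP7 coat protein remains on its hairpin for only seconds in cells, for reasons unknown, and the site is repeatedly refilled. Linking widely spaced frames makes successive occupants look like one lasting resident.

An assay of T cell receptors loses information over a longer interval. The activation marker CD69 climbs towards a ceiling, so after a night's stimulation a weak receptor can match a strong one that got there first. The mechanisms differ, but both measurements omit the order of events on which the interpretation depends.

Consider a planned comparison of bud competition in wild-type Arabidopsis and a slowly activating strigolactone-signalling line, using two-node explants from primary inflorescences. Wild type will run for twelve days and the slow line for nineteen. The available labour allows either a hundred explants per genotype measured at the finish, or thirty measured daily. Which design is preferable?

The larger design leaves the entire growth period unwatched. Like the strong receptor's signal, a dominant branch may level off, and like the hairpin's next occupant, the second bud may then take over. Such sequential growth is common in some genotypes. It pulls the relative growth index, longer length divided by combined length, towards 0.5 and makes strong competitors appear weak. The extra week does not ensure matched stages, because lag and growth duration can vary independently.

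Choose daily measurement, since a pair of long branches signifies weak competition only when their growth coincided. Calculate the index for explants with a bud exceeding about 2.5 mm/day, and report lag separately. Plot top against bottom length, joining successive days, and compare the frequencies of diagonal, axis-following and sharply turning paths. Rely on the endpoint index only where the paths show no handover.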